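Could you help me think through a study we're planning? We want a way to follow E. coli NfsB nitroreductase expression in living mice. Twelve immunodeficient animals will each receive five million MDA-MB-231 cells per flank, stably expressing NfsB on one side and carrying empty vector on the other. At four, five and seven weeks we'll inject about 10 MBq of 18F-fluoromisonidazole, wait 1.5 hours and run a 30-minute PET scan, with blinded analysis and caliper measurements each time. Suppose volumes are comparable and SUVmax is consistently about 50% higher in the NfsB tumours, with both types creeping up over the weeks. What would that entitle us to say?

My first thought is that fluoromisonidazole is already trapped by tumours without any bacterial enzyme, because their own reductases activate it, chiefly where oxygen is low. Could that background mimic or mask NfsB? Both flanks carry the same cell line, so they should have much the same endogenous enzymes, and they share an animal, a tracer dose and a clearance rate. Shared background would shrink the relative contrast, and it evidently hasn't hidden it. To create the contrast, it would have to be consistently much greater on the NfsB side.

That leads me to ask whether the NfsB line might simply form more hypoxic tumours. SUVmax would pick up a hypoxic pocket, and separately derived lines can differ, especially if they are single clones. But a 50% excess across twelve mice and three scans, at comparable volumes, needs a substantial and stable physiological difference. I see nothing suggesting one, whereas oxygen-insensitive nitroreduction is exactly what the added enzyme does. Endpoint staining for NfsB and a hypoxia marker such as CAIX would be a useful confirmation.

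I'd be comfortable saying that fluoromisonidazole PET distinguishes NfsB-expressing tumours from matched controls in living mice, repeatedly from weeks four to seven, with enzyme-dependent trapping the likeliest explanation. The upward creep on both sides probably reflects growth, with more hypoxia and less partial-volume loss, so I wouldn't call it rising expression. You would have a workable reporter of sustained NfsB activity against a matched background, though not yet a calibrated measure of enzyme amount.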